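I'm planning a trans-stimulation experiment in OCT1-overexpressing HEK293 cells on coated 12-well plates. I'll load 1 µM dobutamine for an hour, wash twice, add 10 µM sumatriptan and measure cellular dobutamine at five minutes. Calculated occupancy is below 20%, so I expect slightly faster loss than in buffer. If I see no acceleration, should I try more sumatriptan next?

Your added compound needs the same machinery as the one you're measuring. In that arrangement, supplying more can crowd out the very thing you hoped to increase. Peptide searches show the logic: extra low-confidence sequences win spectra away from true ones, so correct identifications fall. Your contested resource is OCT1, and sumatriptan may accumulate inside and compete for export. That site is unproven, but you could easily mistake inhibition for an inadequate dose.

For this pair, expect about twice as much dobutamine to remain as in buffer by two minutes. The occupancy formula describes the outer face, and neither it nor a lack of uptake inhibition predicts a small effect on efflux.

Keep 10 µM for now and run a time course against buffer, sampling at zero, 30 seconds, and 2, 5 and 10 minutes. Include empty-vector cells and measure intracellular sumatriptan. A treated-to-buffer ratio above one, confined to OCT1 cells, would show that you are slowing transporter-dependent exit.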